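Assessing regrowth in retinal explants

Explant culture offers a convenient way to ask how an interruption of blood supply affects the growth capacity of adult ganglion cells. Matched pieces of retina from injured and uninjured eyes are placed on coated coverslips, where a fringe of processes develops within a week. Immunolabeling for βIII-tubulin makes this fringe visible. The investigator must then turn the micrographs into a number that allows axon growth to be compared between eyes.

Total labeled area is an unreliable choice. The fringe includes Müller cells and astrocytes, a subset of which express βIII-tubulin. Because ischemia promotes their migration, area tends to favor the injured eye even when axon growth is equal. The essential safeguard is a glial counterstain.

1. Label βIII-tubulin, GFAP and nuclei, and photograph the entire perimeter.
2. Define an axon as a fine, continuous fiber that contains tubulin and lacks GFAP. Shape alone is insufficient, since elongated glial processes can resemble axons.
3. Inspect overlapping structures by confocal microscopy. Blanket subtraction of the GFAP channel discards axons growing on glia.
4. Working blind, count axons where they cross a contour 200 µm from the explant border, applying the same definition there.
5. Express glial migration as GFAP-positive area outside the explant divided by explant area, and tally double-labeled cells separately.
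6. Take the mean of five to eight attached explants per retina, and pair eyes by animal.

Area remains acceptable where co-staining shows that glia contribute negligibly in every group.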